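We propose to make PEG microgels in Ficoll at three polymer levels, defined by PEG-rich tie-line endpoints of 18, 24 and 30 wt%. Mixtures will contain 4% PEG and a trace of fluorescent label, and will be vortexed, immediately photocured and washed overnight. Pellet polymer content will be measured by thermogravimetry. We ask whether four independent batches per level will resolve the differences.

Replication depends on the expected gap, and yours is calculated from equilibrium values for a material that gets no time to equilibrate. Agitation can partly undo a separation, and rapid setting then preserves the blended state.

Your three levels all have the same overall PEG, so they may yield nearly the same pellet. Extra replicates would then be spent chasing a gap that is largely absent.

With dextran as the second polymer, vortexing and immediate curing give pellets whose polymer content follows overall PEG roughly linearly, instead of the endpoint, probably through partial homogenization. For Ficoll this is only a suspicion, so I recommend a pilot. Make your two extreme formulations with the same short delay, and wash, swell and pack them identically. If the pellets track the endpoints, keep your design. If they are similar, redefine the levels across at least a twofold range of overall PEG, staying well inside the two-phase region. Fit polymer content against overall PEG with an intercept, and use that slope and the scatter between batches to choose the number of replicates.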